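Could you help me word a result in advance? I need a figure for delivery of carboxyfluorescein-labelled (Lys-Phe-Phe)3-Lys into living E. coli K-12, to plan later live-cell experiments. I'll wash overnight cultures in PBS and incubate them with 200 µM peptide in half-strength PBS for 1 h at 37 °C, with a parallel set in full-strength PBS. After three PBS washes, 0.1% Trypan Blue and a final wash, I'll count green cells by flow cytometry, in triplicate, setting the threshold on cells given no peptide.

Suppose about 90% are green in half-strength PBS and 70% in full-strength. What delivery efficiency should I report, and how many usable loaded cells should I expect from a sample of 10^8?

Before choosing the wording, follow the peptide into the cell. It first binds lipopolysaccharide, then disrupts the outer membrane and reaches the inner one. (Lys-Phe-Phe)3-Lys is a useful carrier at low micromolar concentrations, but it is itself antibacterial at roughly tens of micromolar. At 200 µM for an hour, you are probably several times above that level, so extensive membrane damage and killing are likely. Damaged cells can retain plenty of cationic peptide on their membranes and nucleic acids, and they still register as bacteria in the cytometer.

Could the diluted PBS itself be killing them? That is unlikely, because walled E. coli readily tolerates roughly 150 mOsm. Lower salt does strengthen the peptide's electrostatic binding, however, so the rise from 70% to 90% could reflect more damage. The full-strength set has the same peptide dose and is no control for toxicity.

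Next come the washes and quenching. Trypan Blue cannot be relied on to reach periplasmic label, and washing it out may restore surface fluorescence. It may dim some damaged cells, but your green gate does not establish either viability or cytoplasmic location. Any cells that lyse also vanish from the denominator.

I would write, "After 1 h with 200 µM peptide, about 90% of recovered cells in half-strength PBS and 70% in full-strength PBS were fluorescent; viability and localisation were not established." Those are not live-cell delivery efficiencies, so don't plan on 9 × 10^7 or 7 × 10^7 usable cells. I expect most green cells to be dead or damaged, leaving a small fraction usable, possibly orders of magnitude fewer. To get that number, titrate down to about 1–10 µM, include a membrane-integrity stain, and compare colony counts with untreated cells. Then sort and plate the green, intact population.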